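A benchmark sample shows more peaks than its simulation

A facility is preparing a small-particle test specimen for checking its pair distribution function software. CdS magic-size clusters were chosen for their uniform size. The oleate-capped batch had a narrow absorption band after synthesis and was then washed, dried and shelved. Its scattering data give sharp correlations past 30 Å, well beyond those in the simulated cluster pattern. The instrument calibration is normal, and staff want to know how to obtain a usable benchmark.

The likely cause is ordinary quantum dots formed during purification. Oleate-capped clusters can partly convert at this stage, however good the original spectrum was. Redisperse some powder and look for new absorption on the long-wavelength side. Enlarging the simulated particle would only build the contamination into the benchmark.

To correct the problem, remake the specimen.

1. Substitute phenylacetic acid for oleic acid when preparing the cadmium precursor. This is the most important change, because the resulting clusters better survive cleanup.

2. Begin with oleate conditions and modify them as solubility and reactivity require. Combine four equivalents of cadmium with one of sulfur, at 30 mmol/kg sulfur in octadecene. Heat under nitrogen at 180 °C for 20 minutes, ending before dot nucleation.

3. Incubate to constant absorbance. As a guide, oleate gives the 311 nm isomer after about 20 hours at 4 °C and the 322 nm isomer at 60 °C.

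4. Establish the minimum washing on an aliquot. Try three parts isopropanol to one part toluene by volume, and also an aprotic antisolvent, as alcohols can promote the 311 nm form. Against the unwashed spectrum, check each wash and the dried solid for an unshifted band about 10 nm wide with no added tail.

5. Dry rapidly under vacuum and scan without delay. Specify temperatures for drying, storage and scanning, because powder can change from 322 to 311 nm at 15 °C and back at 50 °C. Refrigeration cannot protect both forms. Measure the conversion time before assigning a shelf life.

6. Accept the specimen only if absorption is unchanged after scanning and sharp correlations stop by 10–20 Å. Peaks near 2.46 and 4.15 Å occur in either isomer, but the feature near 8 Å is split only in the 322 nm form.

This remedy has qualitative support, and outcomes elsewhere are inconsistent, so verify every batch. A concentrated oleate synthesis with aprotic washing may also serve if it meets the same criteria.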